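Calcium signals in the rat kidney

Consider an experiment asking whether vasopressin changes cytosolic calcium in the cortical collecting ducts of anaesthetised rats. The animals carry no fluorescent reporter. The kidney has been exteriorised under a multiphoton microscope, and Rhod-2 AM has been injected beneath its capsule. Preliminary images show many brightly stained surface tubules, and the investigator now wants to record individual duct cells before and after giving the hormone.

Deliver the dye by micropuncture into a distal tubule or the interstitium beside it. In mice, subcapsular injection stains proximal tubules but leaves collecting ducts almost unlabelled, even when sulfinpyrazone blocks dye export. Their flat traces then imitate insensitivity to the hormone. The evidence is qualitative, so pilot loading and signal stability in rats.

Find distal segments by their late filling with an intravenous, filterable green tracer. Dilute a DMSO stock of Rhod-2 AM to 100–200 µM in saline, infuse slowly at several sites through a sharp pipette, and wait about 30 minutes. Accept branching, cobblestone ducts only if flow persists and their cytoplasm is clearly brighter than in uninjected regions.

Loaded cells can spontaneously reach roughly three times their resting fluorescence, so a peak after vasopressin proves little. Record equally long baseline and treatment periods at about 1 Hz. Calculate background-subtracted F/F₀, taking F₀ between peaks, and compare changes with vehicle across rats. Track luminal diameter, since altered flow can itself change calcium, and apply ATP locally before declaring any cell unresponsive.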